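BAPTA-AM is meant to show whether cells need calcium specifically to clear damaged mitochondria. I read that the customary dose also stalls the general disposal pathway on which clearance depends, so the specific requirement looks too large. A lower dose can spare that pathway.

Ivermectin is meant to silence mouse neurons carrying an engineered channel. At high doses it cuts sleep even without the channel, so the neurons can wrongly appear to promote sleep. Both tools, given generously, reach the measurement by a second route.

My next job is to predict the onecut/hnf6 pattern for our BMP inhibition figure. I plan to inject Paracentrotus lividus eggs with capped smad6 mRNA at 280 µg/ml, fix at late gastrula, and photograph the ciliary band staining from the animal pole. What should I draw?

Smad6 is my blocker and BMP its intended target. The second route is probably Nodal, which signals through related Smads. BMP represses ciliary band dorsally and Nodal represses it ventrally, so copying a BMP morphant would leave a ventral gap that won't be there.

Neither drug could tell me where selectivity ends. In this urchin, expansion is dorsal below about 180 µg/ml, while above about 220 Nodal targets fail too. So I'll draw stain over the entire ectoderm. For a true BMP figure, I'll add 120 and 160 µg/ml groups and choose one that loses dorsal msx but still expresses the Nodal target chordin at swimming blastula.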